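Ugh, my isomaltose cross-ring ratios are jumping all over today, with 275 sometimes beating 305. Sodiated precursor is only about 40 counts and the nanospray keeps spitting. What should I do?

Fix the spray first. At 40 counts, ion statistics and spitting can easily flip 275 and 305, so don't trust today's ratios yet. Watch the precursor in full scan for a minute: bursts point to the emitter, while a steady but weak signal points to the sample or isolation.

- A bubble or damaged tip is likeliest. Load a fresh emitter with centrifuged sample, start near 0.8 kV for static nanospray, and raise the voltage until it just sprays steadily.
- The sample may be too dilute or salty. Try fresh 10 to 50 µM isomaltose in 50:50 methanol and water with about 100 µM sodium chloride. Much more salt crusts the tip.
- If 365 is strong in full scan but weak when isolated at zero collision energy, widen the window to about 2 m/z and retune on it. Raise the maximum injection time if the trap isn't filling.

Aim for a precursor signal in the thousands, then average three sets of 50 to 100 scans at your usual collision energy. You should see 305 above 275, with 245 smallest, and ratios repeating within about 10%.

If it still spits, switch to ordinary electrospray at 3 to 5 µL/min, since isomaltose is cheap. If 275 still wins with a strong, steady signal, run a blank for carryover or background at 365.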